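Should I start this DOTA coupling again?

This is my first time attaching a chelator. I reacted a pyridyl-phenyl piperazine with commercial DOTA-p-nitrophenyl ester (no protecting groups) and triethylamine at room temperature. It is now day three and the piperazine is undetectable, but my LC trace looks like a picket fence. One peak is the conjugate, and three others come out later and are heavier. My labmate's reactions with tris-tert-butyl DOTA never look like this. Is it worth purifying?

Keep it, but don't purify yet. Subtract the conjugate's neutral mass from each heavier one. If you get multiples of 121.02, you have the right molecule carrying one, two or three extra p-nitrophenyl groups, probably esterified to DOTA's spare acids. Your labmate's acids are protected, so that series isn't expected there.

The fix is simply to stir your reaction at 70 °C for about 3 hours. The extra groups are cleaved and those peaks merge into the product. Going to prep HPLC now would cost you everything they contain. Don't rotovap or add TFA beforehand, since taking away the triethylamine should slow things down. Your compound must tolerate warm base, so test a drop if unsure.

Rerun the LC-MS once a sample has cooled, and watch the adduct and product peaks, since free p-nitrophenol also comes from unused reagent. Three hours is only a practical starting point. If needed, go longer and check each hour, but quit if degradation shows up.

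Once the adducts are gone, cool, strip the solvent and purify on C18. A 317 nm channel will help you avoid the p-nitrophenol.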